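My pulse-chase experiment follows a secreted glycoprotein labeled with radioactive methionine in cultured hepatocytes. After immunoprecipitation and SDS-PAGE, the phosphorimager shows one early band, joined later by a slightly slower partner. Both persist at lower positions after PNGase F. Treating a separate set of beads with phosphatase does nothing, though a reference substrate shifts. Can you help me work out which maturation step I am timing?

Bands in a methionine chase arise from labeled molecules sorted by mobility, which reflects all their modifications at once. The effects need not simply add together. N-glycans may disguise the result of removing phosphate, or the folded glycoprotein may keep it out of reach. A pair can therefore resist each enzyme individually and still merge with both, even when your reference substrate responds.

Choose a late time point with two clear bands. Elute the precipitate by heating in SDS and reducing agent, then dilute into excess nonionic detergent with protease inhibitors and no phosphatase inhibitors. Make four equally handled portions: untreated, phosphatase only, PNGase F only, and PNGase F followed by phosphatase with its cofactors.

Image the last two in neighboring lanes. If adding phosphatase gathers the counts from both bands into one, you are probably timing phosphorylation. Inactivated enzyme should fail to do this. If both remain after complete digestion, O-glycosylation becomes more attractive, without excluding resistant phosphate. The precedent is slim and comes from immunoblots, so test one time point before processing the series.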